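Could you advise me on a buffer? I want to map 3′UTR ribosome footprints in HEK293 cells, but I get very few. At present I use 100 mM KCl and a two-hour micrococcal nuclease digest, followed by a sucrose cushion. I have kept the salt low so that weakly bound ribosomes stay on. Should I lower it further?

Try raising it. These footprints generally survive salt but are easily lost to digestion, so your long, low-salt incubation may be destroying them. Start with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using about 100 units for 40–60 minutes at room temperature. Treat salt as a digestion setting, since it may slow the enzyme. Results differ among labs, so check by titrating nuclease on split lysate at 100 and 350 mM. Compare 3′UTR reads divided by all mRNA reads, expecting the highest share with high salt and mild digestion.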